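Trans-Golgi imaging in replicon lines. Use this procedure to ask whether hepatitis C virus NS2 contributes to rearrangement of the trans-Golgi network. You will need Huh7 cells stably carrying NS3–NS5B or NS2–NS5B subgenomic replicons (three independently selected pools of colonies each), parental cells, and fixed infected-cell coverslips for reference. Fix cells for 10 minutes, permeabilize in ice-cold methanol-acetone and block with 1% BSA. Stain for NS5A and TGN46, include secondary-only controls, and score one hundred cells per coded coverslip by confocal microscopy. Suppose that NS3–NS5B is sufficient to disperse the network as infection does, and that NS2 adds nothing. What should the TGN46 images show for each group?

Both replicons express NS3–NS5B, so under this supposition both supply everything needed to disperse the network. NS5A staining identifies the cells that contain viral protein, allowing TGN46 morphology to be matched to expression cell by cell.

Stable lines have been through drug selection, so consider whether an unusual Golgi pattern could simply be inherited from a founder cell. That could mislead with a single clone. Here each pool contains multiple colonies and each replicon has three independent pools, so the same peculiarity would have to dominate repeatedly in one group, which is unlikely. Fixation and staining are shared with the parental cells, and coding protects the scoring from expectation.

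Parental cells should show compact TGN46 staining in a ribbon or cap to one side of the nucleus, with no NS5A. A small minority, including dividing cells, will look fragmented. On the infected reference coverslips, NS5A-positive cells should show TGN46 broken into puncta scattered through the cytoplasm, while uninfected neighbours retain the compact pattern. Secondary-only controls should be dark.

In all three NS3–NS5B pools and all three NS2–NS5B pools, NS5A-positive cells should show dispersed TGN46 resembling that in infected cells. The proportion scored as dispersed should be well above the parental value and similar for the two replicons, with no consistent increase when NS2 is present.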